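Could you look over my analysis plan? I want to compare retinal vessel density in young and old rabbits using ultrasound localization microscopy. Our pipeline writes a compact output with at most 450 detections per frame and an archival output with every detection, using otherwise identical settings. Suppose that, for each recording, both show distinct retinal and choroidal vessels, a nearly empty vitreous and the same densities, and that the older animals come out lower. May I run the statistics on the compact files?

Yes, use the compact files. A per-frame cap is a problem when it discards detections that you need. In two-dimensional rabbit eye imaging, PALA capped at 200 can lose the whole retinal layer, even though that allowance exceeds the expected bubble count. The way to expose such a loss is to process the same data with only the cap removed.

Your archival output already is that comparison. It gives the same densities for every recording, so the cap cannot account for the lower values in the older animals. With both layers distinct and little background in the vitreous, you have no reason to replace the pipeline either.

Draw the retinal regions by the same anatomical rule in both groups, preferably without knowing each animal's age. Calculate density with fixed settings, and treat the rabbit as the experimental unit if you image both eyes. In your methods, give the limit of 450 and state that removing it leaves density unchanged. Then run the age comparison as planned.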